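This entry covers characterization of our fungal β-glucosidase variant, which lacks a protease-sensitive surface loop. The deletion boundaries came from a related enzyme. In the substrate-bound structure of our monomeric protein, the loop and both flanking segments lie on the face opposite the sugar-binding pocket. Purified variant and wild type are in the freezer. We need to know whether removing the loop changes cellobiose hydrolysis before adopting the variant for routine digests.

Both endpoints lie far from the bound sugar. Borrowed deletions can mislead when they remove a substrate-contacting hinge residue, whose loss is then blamed on the loop body. These boundaries contain no such contact, so proceed with the two existing proteins, without add-backs or point mutants.

1. Check concentration, purity and melting behavior, because less folded enzyme would look like slower catalysis.
2. Dilute both proteins over a wide range and incubate them with identical cellobiose solutions for the same time. Excess enzyme can conceal a difference by exhausting the substrate.
3. Stop the reactions and measure glucose against standards, subtracting an enzyme-free blank to remove background.
4. Divide the amount of variant needed for a chosen low conversion by the corresponding amount of wild type. This gives the activity cost of the deletion.
5. Repeat with fresh preparations to exclude batch effects.

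A ratio near one means the loop is dispensable under these conditions. Report a reproducibly higher ratio as the cost of removing it, noting any loss of stability.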